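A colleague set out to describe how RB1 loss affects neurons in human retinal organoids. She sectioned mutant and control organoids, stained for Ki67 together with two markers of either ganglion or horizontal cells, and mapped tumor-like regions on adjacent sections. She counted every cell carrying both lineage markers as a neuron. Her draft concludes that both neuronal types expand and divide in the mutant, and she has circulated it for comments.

The conclusion does not yet follow, because nothing on the counting sections rules out cone precursors. After RB1 loss, these proliferate and can express several ganglion and horizontal markers, including SNCG and PROX1. Two positive markers can therefore agree on the wrong identity, and the adjacent map cannot resolve individual cells. Staining may suggest expansion where single-cell profiles would show a shrinking share.

She should give up one lineage marker and stain for a cone marker alongside the other, Ki67 and nuclei. RXRγ is suitable unless it excludes control neurons, in which case she should try CRX or OTX2 and confirm tumor labeling.

Working through z-stacks, she should split lineage-positive cells into cone-negative candidate neurons and cone-positive cells. The revised draft should give candidates per organoid, the Ki67-positive fraction of candidates, and the cone-positive share of lineage-positive cells for each antibody and genotype. Candidates that still cycle need a VSX2 panel to check for progenitors.

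Since this scheme lacks formal validation, a comparison with single-cell RNA sequencing would strengthen whichever conclusion remains.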